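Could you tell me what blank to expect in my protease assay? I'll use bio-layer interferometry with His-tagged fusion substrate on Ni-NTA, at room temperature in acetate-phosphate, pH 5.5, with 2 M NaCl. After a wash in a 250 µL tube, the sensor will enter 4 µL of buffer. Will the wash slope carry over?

You're moving into far less liquid, where anything shed stays close enough to affect the surface. Products that aren't cleared can come to control a signal. Nickel-based glucose electrodes fade with reuse, possibly because their product remains attached.

For you, retention is useful. Acid-loosened substrate leaches from the sensor in a tube at about 2.5% per minute, but in the drop it probably rebinds. Extrapolating would overstate your blank and understate cleavage.

Expect a level trace once the transfer shift settles. Wash for 60 seconds in the tube without waiting for flatness, then for 30 seconds in a fresh 4 µL drop. Replace that with 4 µL of protease, or with buffer to confirm flatness over your whole measurement time.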